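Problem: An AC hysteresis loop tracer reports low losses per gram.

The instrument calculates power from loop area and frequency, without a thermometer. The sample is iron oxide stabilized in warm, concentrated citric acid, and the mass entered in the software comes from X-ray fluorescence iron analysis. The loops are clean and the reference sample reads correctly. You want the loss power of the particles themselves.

Enter the magnetic oxide mass derived from the final fluid's spontaneous moment. Acid etching can leave about half the iron in dissolved or ultrasmall forms that fluoresce but add almost no loop area.

Measure a frozen aliquot in a static-field magnetometer to about 5 T, remove the diamagnetic background and take the high-field line's zero-field intercept, m₀. The mass is m₀/σ, scaled from aliquot volume to tracer sample volume. Use a size-matched, bare-core specific magnetization σ, around 50 A·m²/kg for 7–8 nm. Keep total iron for checking: without citrate, it should approximately equal 0.70 times the magnetic oxide mass.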